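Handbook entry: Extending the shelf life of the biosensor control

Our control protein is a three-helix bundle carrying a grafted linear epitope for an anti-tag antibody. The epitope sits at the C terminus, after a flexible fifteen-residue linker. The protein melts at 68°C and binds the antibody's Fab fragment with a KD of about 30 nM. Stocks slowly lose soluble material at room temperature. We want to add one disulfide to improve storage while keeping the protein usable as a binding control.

The epitope hangs from a flexible linker by one end, so helix packing does not set its shape. Distant disulfides can greatly change affinity when a motif is held between stiff helices whose alignment determines whether it fits its partner. Here the linker cannot transmit that alignment. Choose the disulfide for stability in the ordinary way.

1. Find interhelical pairs with Cβ separations of about 3.5–4.5 Å and χ3 near ±90°, because these can bond with little strain. Leave the linker and epitope unchanged.
2. Make the two or three with the best geometry. There is no need to spread them across locations in search of tighter binding.
3. Check them by size exclusion and on a nonreducing gel, since a covalent dimer carries two epitopes and could distort sensor readings.
4. Compare melting temperatures and soluble recovery after storage. Keep the variant that stores best, because durability is the goal.
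5. Run the normal binding check on the chosen batch, as for any new control. Expect a KD close to the parent's.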